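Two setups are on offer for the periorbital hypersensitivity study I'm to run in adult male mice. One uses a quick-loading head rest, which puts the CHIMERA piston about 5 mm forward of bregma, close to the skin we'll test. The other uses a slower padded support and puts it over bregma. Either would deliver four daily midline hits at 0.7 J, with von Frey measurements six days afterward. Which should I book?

These look interchangeable because they deliver the same amount of energy, but they deliver it to different places. When an effect depends on which structures are disturbed, neither equal strength nor nearness to the measuring point guarantees it. I need to know what each location actually does.

The quick rest is tempting because a closer hit sounds as though it should make the face more tender. In fact, it should leave thresholds near sham, while the bregma setup should lower them by something like 0.8 g. I couldn't have worked that out from anatomy, and the explanation is unsettled. Trying both and comparing righting would mislead me too, since each adds roughly 50 seconds. I'd pick the convenient one and then wrongly decide that repeated concussion doesn't sensitize our mice.

I'll book the padded support, because those few millimeters can decide whether there is any allodynia to study. I'll position each head by external landmarks and check with ink that contact is over bregma. The evidence comes from small groups of males, so if anyone wants the faster rest, it must first go through a pilot with sham, bregma and forward groups at equal energy. We would judge it on the threshold difference between the two sites, estimated directly with a confidence interval.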